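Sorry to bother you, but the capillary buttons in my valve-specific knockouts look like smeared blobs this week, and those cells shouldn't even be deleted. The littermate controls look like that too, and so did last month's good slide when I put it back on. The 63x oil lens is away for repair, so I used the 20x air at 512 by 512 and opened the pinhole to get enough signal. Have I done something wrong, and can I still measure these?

Your samples are almost certainly fine. Last month's slide blurred too, so it's the imaging: the lower aperture, large pixels and open pinhole merge neighbouring buttons. Don't measure buttons from these images, though vessel width should be usable.

1. Keep the slides dark at 4°C until the 63x returns, or borrow a 40x or 60x oil lens with an aperture of at least 1.3.

2. Set the pinhole to 1 Airy unit, with pixels around 0.1 micrometres and z steps around 0.3. For more signal, scan slower or accumulate lines.

3. Test last month's slide first, then image both genotypes identically.

If you only have the 20x, closing the pinhole and zooming in at 1024 by 1024 may distinguish buttons from zippers, but don't pool those images with your 63x data.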